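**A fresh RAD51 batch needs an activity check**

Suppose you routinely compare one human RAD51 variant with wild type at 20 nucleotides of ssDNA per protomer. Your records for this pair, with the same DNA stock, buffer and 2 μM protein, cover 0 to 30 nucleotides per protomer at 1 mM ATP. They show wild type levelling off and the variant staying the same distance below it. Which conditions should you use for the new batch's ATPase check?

**Diagnosis.** High DNA ratios cause trouble when wild-type activity passes through a maximum and declines, or when the two proteins' rates draw together. Human RAD51 does this on long circular ssDNA in 1 mM magnesium, where a variant's almost twofold shortfall can disappear. That is why an untested pair is normally compared at 3 nucleotides per protomer.

Your records already settle the matter. Wild type holds a plateau, the difference persists, and your working ratio lies inside the range examined with these same reagents. Excess DNA is acceptable for this variant.

**Action.** Measure the new batch's concentration and prepare the usual reactions, with 2 μM protein, ssDNA at 40 μM nucleotides and 1 mM ATP. Include wild type and a blank, and add an equally small amount of DNA storage buffer to each tube. Take initial slopes, subtract background, and judge the variant's relative rate against your normal acceptance range. Keep the assay at 20 nucleotides per protomer.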